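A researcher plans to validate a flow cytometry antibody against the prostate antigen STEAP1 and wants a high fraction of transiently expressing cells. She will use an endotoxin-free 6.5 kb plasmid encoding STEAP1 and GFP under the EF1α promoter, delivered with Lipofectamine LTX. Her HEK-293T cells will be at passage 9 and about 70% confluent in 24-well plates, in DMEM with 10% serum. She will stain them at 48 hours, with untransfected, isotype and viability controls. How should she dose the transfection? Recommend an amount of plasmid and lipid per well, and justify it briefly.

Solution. The dose has to produce plenty of intact cells displaying STEAP1 at 48 hours. A well in a 24-well plate offers about 1.9 square centimetres, for which the usual starting point is 500 ng of DNA with roughly three to five microlitres of LTX per microgram. The question is whether anything here calls for departing from that.

The lipid disturbs membranes as it delivers DNA, and damaged cells bind antibody nonspecifically. However, early-passage 293T cells at 70% confluence in serum tolerate ordinary doses well, the plasmid is endotoxin-free, and the viability stain will exclude casualties. At 6.5 kb, the construct is also too modest in size to need extra lipid.

STEAP1 itself is a haem-binding relative of the metalloreductases, so heavy expression could conceivably cause oxidative stress. It lacks the NADPH-binding domain of its relatives, though, and has little reductase activity alone. Two days of expression is unlikely to cost many cells. Strong EF1α-driven production may leave some protein inside the secretory pathway, but the assay only requires enough at the surface to separate positives from negatives.

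GFP will be bright and can spill into neighbouring detectors. Ordinary compensation handles that without sacrificing transfection efficiency. The reporter also strengthens the validation, since specific staining should rise with GFP, while the untransfected sample will show any endogenous background. None of these effects justifies changing the standard dose.

She should use 500 ng of plasmid and 2 µL of Lipofectamine LTX per well, which is four microlitres per microgram. Dilute the DNA in 50 µL of Opti-MEM with 0.5 µL of the supplied PLUS reagent, combine it with the lipid diluted in another 50 µL, and leave for five minutes at room temperature. Add the mixture dropwise to cells in 500 µL of complete medium and stain at 48 hours as planned. A clear majority of live cells is very likely to be positive, which is ample for testing this antibody.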